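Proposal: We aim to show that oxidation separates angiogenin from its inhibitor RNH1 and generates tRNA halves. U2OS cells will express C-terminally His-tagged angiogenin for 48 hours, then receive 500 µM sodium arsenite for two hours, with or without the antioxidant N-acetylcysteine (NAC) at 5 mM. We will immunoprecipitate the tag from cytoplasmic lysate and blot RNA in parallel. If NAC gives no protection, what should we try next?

Review: This design tests a mechanism through a single inducer presumed to use it. If the inducer has another way to the same endpoint, a perfectly good blocker will fail, and that failure says little about whether the proposed mechanism exists.

Your contingency is quite likely, because arsenite can cause both RNH1 dissociation and cleavage despite NAC. That doesn't exclude every redox mechanism, but you could waste weeks raising the antioxidant dose, or abandon a sound hypothesis.

Change the inducer to 100 µM menadione for two hours. NAC abolishes both responses to this compound. It should also yield more halves, since it combines RNase release with oxidative inhibition of RTCB, the ligase that probably closes nicks in tRNA. Arsenite provides release alone, and hydrogen peroxide provides ligase inhibition alone.

Reports from other groups are inconsistent, so establish this in your cells using vehicle, NAC, menadione, and menadione plus NAC. Menadione should lower the RNH1 recovered per unit of angiogenin and raise 5′ tRNA-Gly-GCC halves, while 5 mM NAC should prevent both changes. Then seek the same protection from a non-thiol antioxidant, to test whether NAC is merely reacting with the menadione.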